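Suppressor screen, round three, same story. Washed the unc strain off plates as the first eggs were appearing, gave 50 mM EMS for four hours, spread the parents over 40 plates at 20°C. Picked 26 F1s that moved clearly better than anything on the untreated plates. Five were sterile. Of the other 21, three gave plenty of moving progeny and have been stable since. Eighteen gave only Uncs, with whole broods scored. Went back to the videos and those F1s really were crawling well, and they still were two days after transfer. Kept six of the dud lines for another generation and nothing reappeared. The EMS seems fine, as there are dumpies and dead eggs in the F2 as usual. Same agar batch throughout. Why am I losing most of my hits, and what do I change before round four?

Your duds are most likely mosaics from treating too late: with eggs appearing, the parents were already adults. EMS lesions can take several divisions to become mutations, so an F1 can carry a suppressor in neurons or muscle but not its germline. That fits sustained movement followed by entirely Unc broods.

For round four, treat at about L2 (L1 to L3 is fine), so that mutations become fixed in the parent's dividing germline. Hatch bleached eggs overnight without food, then feed for about 16 to 24 hours at 20°C, longer if your Unc grows slowly. Broods may shrink, but jackpots are usually small.

Screen throughout the brood, single every mover and drop those with blank broods, keeping one line per parental plate. If timing was the cause, most fertile movers should now transmit. If yield stays poor, select F2s, which avoids these mosaics and adds recessive suppressors.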